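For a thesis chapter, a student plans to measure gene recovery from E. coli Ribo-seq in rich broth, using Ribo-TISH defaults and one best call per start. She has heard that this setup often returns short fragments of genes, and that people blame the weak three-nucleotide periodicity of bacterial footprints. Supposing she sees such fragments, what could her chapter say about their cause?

1. The usual approach counts any overlap or shared stop as recovery, which hides fragments. How can she expose them?

Both rules disregard length. She should require a gene and a single same-strand call to cover 70% of one another, using `bedtools intersect -u -s -f 0.7 -r -a genes.bed -b predictions.bed | wc -l`, then divide by the number of translated reference genes. On repeating at 0.01 and 0.9, she can expect roughly tenfold higher sensitivity at 1% than at 70%. Short internal calls in genes passing only at 1% establish truncation.

2. May she write that weak periodicity caused it?

No, the cause remains open. Weak periodicity is one candidate, and the caller's configuration and output filtering are another. Changing the overlap threshold does not distinguish between them.

3. What should the chapter say, then?

It should describe any truncation plainly, give the settings and filter, and offer both explanations as possibilities. The scoring is valid under either, so she should report sensitivity at 70% reciprocal overlap as her result.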